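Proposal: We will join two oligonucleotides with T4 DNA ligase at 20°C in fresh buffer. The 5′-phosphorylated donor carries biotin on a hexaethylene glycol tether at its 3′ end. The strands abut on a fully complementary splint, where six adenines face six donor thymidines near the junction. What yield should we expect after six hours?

Review: Degraded ATP is the usual worry, but your buffer is fresh. I paused instead at a stackable run of bases in a construct with a flexible link. When such a run is unpaired and the link must reach across it, it probably holds the reacting ends apart. Six unpaired adenines opposite hexaethylene glycol give roughly fortyfold less ligation than six thymidines, and two unpaired bases work best.

Your adenines, however, are paired, and your tether merely dangles a label from the far end. It has nothing to bridge. This is an ordinary nicked duplex, to which the spacer rules don't apply. Expect most of the donor to ligate well within six hours. Keep the splint as designed, anneal the strands and ligate as usual.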